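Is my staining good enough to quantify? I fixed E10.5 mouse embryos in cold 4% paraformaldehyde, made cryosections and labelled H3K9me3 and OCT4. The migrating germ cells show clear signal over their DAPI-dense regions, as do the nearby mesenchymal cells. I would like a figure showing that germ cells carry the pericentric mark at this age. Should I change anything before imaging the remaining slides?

You can carry on with your protocol. The known trouble arises around E11.5, when routinely fixed germ cells can seem to lose H3K9me3 although somatic cells look normal. Those sections need another 30 minutes of fixation at 37 °C, with differences checked in nuclear spreads.

Your embryos are E10.5, when this mark stains without the extra step, and your visible foci fit that. Keep the imaging settings constant, identify germ cells by OCT4, and measure mean intensity over whole nuclei and DAPI-dense regions. It is sound to report the mark as present.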